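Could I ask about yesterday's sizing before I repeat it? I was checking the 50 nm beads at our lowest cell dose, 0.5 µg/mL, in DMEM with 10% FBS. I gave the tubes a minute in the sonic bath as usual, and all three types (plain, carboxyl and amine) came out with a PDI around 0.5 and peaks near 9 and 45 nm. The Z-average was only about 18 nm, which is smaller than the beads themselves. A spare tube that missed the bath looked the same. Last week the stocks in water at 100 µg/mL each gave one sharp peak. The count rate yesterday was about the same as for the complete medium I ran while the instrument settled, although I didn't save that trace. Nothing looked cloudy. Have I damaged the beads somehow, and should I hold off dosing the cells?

Nothing here suggests damaged beads, and I wouldn't hold off dosing because of this result. You were almost certainly sizing the serum. At 0.5 µg/mL, 50 nm beads scatter very little compared with 10% FBS. The 9 nm peak fits albumin and other proteins, while the 45 nm peak fits lipoproteins and protein aggregates, despite being temptingly close to your bead size. That mixture explains both the high PDI and the 18 nm Z-average.

The count rate matching medium alone is your best clue, and getting the same result from three surface chemistries and the unsonicated tube supports it.

Repeating the same measurement won't tell you more. Instead, run and save a complete medium blank, then your 0.5 µg/mL sample, at the same temperature and settings. Compare derived count rates, since automatic attenuation can make different samples look equally bright. I'd expect the traces to overlap.

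To see how the beads behave in medium, prepare each type at 100 µg/mL, going higher if needed until the count rate is several times the blank. Measure straight after mixing and again after your exposure time at 37 °C, with beads in water alongside. Follow the bead peak in the intensity distribution, because serum can still pull the Z-average down. A stable increase of a few tens of nanometres is consistent with a protein corona, whereas a peak at hundreds of nanometres or one that keeps growing indicates aggregation. Watch the amine beads most closely, as sonicating them in serum-containing medium can itself aggregate them. A minute in a bath may be too mild to matter, but include a tube that is only vortexed, and skip the bath if that tube is at least as well dispersed.

Stability at the higher concentration is good reassurance for your low dose, where collisions are rarer and there is more protein per bead. Report the concentration you sized at, noting that the lowest dose was indistinguishable from background. If you need evidence at that dose and the beads are fluorescent, use fluorescence correlation spectroscopy or fluorescence particle tracking.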